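See lead come off a column of lead-binding DNA, and you might conclude that the DNA recognised it. But in dilute buffer, unrelated DNA holds lead too, because the backbone and support offer so many incidental sites. Loading and washing in magnesium chloride restores selectivity, probably by occupying them.

Microbiologists meet something similar when they attach dye to newly made protein in sluggish ocean cells. If the cells are first embedded in agarose, the background rises, possibly because the gel keeps dye, and faint cells disappear. So they embed afterwards.

In both, material meant only to hold things in place adds signal of its own. Now try this one.

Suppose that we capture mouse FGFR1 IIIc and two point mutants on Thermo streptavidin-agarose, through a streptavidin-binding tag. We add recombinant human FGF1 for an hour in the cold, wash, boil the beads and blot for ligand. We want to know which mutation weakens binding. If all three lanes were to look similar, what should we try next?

Notice that we measure everything that comes off a solid. A large surface offers countless weak contacts, which together can rival a specific site. Our resin corresponds to the column, and FGF1 to the lead. As with the ocean cells, background would bury a real difference, and we would call a damaging mutation harmless.

Here, though, we change neither the salt nor the order. We change the ligand. FGF1 can bind strongly to this resin itself, so try FGF2, which gives receptor-dependent recovery despite being more basic. Add 5 µg per sample for an hour at 4°C, then wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS. Treat these as starting conditions for your mouse constructs, and compare mutants only if empty beads given the same FGF2 retain much less than wild-type beads.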